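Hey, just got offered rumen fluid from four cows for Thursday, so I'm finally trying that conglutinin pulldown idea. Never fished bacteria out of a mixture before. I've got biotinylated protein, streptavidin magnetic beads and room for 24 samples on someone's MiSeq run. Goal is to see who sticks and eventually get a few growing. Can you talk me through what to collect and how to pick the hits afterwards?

I'd sequence five fractions per cow: input, bound, unbound, beads without protein, and a pulldown with 100 mM GlcNAc as competitor. Use the remaining four slots for two extraction blanks, coated beads alone and a mock community.

1. Transport the fluid warm in full, sealed bottles. Strain through cheesecloth, and bank some anaerobically in 15% glycerol at −80°C.

2. Wash cells into HEPES saline with 2–5 mM calcium chloride and 0.5% biotin-free BSA. Conglutinin needs calcium, so avoid EDTA and phosphate.

3. Start with roughly 100 million cells and 10 µg/ml protein for 30 minutes. Wash away free protein, add beads for 20 minutes, then wash three or four times on the magnet, changing tubes for the last.

4. Freeze most of each fraction for bead-beating extraction. For culture, work anaerobically with reduced buffers throughout, and plate some beads immediately on rumen fluid agar at 39°C.

5. Call hits when they're enriched over input and both control pulldowns in at least three cows, taking fourfold as a starting cutoff. Keep a second, unscored list of taxa undetected in the input but recurring in bound fractions across cows, since the pulldown may concentrate rare binders. Check both lists against the blanks and control pulldowns, but don't reject something just for looking like a skin or environmental organism. It may bind even if it didn't come from the rumen. Confirm isolates from both lists by binding with and without GlcNAc or EDTA.

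Before Thursday, rehearse with zymosan, which conglutinin binds, to check that your biotinylated protein still works.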